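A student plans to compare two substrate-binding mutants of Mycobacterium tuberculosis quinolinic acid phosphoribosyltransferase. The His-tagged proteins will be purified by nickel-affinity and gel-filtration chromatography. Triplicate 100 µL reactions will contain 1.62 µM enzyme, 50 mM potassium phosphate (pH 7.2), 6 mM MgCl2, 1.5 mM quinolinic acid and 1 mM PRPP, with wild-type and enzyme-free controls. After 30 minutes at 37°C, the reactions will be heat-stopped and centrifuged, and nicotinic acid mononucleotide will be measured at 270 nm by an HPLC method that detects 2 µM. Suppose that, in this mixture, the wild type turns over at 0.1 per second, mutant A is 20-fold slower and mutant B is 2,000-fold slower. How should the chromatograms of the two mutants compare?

The expected product is enzyme concentration multiplied by turnover and time. Wild type gives 1.62 µM × 0.1 per second × 1,800 seconds, or about 290 µM. That consumes under a third of the PRPP, so linear extrapolation is a reasonable approximation. Mutant A gives about 15 µM and mutant B about 0.15 µM.

The enzyme concentration could be too low to reveal weak activity. Reaching 2 µM requires roughly 0.7% of the wild-type rate. A exceeds this sevenfold, whereas B falls about fourteenfold short, so the limitation applies only to B.

The other components could also interfere. Phosphate can compete at phosphate-binding sites and bind magnesium, but the stated rates already apply to this mixture. Magnesium and warmth promote PRPP breakdown, although substantial depletion within 30 minutes is unlikely. Heating could hydrolyse some mononucleotide or decarboxylate a little quinolinate, but the latter yields nicotinic acid, a chromatographically distinct compound. A brief heat stop would have to destroy over 85% of A's product to hide it, which is implausible. Centrifugation removes the protein while leaving the small, soluble product behind.

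Mutant A should therefore show a clear product peak of roughly 15 µM, about one twentieth of the wild-type peak, while mutant B should look like the enzyme-free control. Both will retain a large, nearly unchanged quinolinate peak. B should be reported as below detection, meaning less than about 0.7% of wild-type activity, rather than inactive. Measuring its rate would require considerably more enzyme and a longer incubation.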